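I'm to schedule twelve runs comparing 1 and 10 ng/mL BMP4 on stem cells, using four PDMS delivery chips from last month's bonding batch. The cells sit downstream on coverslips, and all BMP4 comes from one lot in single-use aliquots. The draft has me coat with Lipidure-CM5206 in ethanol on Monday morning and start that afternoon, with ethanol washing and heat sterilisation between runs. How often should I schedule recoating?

Variation in growth factor stock would normally head my list, but single-use aliquots of one lot cover that. Asking when to renew a coating, however, assumes that it works on day one. This one goes on from a solvent with almost no ability to swell the wall, and polymer left merely lying on a surface probably holds badly.

For this MPC polymer on PDMS, pure ethanol can mean protein adsorption close to that of an untreated chip. I could recoat before every run and still underdose the cells twelve times, perhaps concluding that 1 ng/mL does nothing.

The time is better spent on the first coat. Applied at 0.5 wt% in 1:9 (v/v) ethanol/chloroform, the polymer keeps blocking through several ethanol washes and heat sterilisations, probably because swelling lets it take root. Three runs per chip is therefore plausible without recoating.

On Monday I'll settle a brief contact time on a spare, then coat in the hood using glass and PTFE. Overnight venting followed by vacuum is only a starting guess, so cells must wait for steady mass and recovered dimensions. I'll book outlet assays at 1 ng/mL BMP4 before the first run and after each cleaning, and recoat if recovery falls.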